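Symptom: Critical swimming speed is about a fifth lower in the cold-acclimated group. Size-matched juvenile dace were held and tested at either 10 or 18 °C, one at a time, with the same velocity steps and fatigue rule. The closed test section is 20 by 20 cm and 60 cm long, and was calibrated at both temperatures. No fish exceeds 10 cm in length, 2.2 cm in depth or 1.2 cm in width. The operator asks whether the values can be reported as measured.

Action: Report them as measured. A flume can depress critical speed by this much when fish occupy around 9% of its cross-section, even with their tails clear of the walls, and the usual correction removes little of that bias. Such cases call for a wider section, ideally near 2% occupancy. Here the largest dace covers π × 2.2 × 1.2 / 4, roughly 2 cm² out of 400 cm², or 0.5%, and has six body lengths of swimming room. Confinement is not a plausible explanation. Slower swimming in cold water is ordinary, so proceed with the planned temperature comparison.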